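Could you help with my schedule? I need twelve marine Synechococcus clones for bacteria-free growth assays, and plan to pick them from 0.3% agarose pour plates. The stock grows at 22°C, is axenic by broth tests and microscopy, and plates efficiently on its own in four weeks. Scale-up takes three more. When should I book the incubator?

The date depends on whether one passage through a soft gel can deliver clean colonies. In mixed cultures it often can't, probably because unwanted cells swim through the gel and join them. Removing those cells can also remove support that the cyanobacteria need, which is why such cultures are spotted on filters above living helpers.

Both difficulties require something that your stock lacks. It has no heterotrophs to reach a colony, and its efficient plating shows no dependence on a partner. Pour your usual dilution series, pick twelve well-separated colonies at four weeks, and book the incubator from the end of week seven.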